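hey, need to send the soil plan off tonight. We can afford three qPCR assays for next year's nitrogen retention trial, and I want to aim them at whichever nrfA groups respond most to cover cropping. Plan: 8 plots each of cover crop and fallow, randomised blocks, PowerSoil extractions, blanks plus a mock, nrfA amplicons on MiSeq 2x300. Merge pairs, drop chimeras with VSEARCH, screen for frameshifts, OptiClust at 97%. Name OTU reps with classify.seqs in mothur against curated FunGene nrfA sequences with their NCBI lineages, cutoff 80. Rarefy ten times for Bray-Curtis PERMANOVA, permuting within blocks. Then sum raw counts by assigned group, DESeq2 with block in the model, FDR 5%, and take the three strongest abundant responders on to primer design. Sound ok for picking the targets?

What matters for these assays is whether each winning group is something one primer pair can amplify specifically. Most of the upstream work supports that. Blanks and the mock cover contamination and gross errors, while chimera and frameshift screening remove many spurious sequences. Rarefying only ten times should be adequate for the community comparison, and it does not affect target selection, because DESeq2 correctly gets raw counts. Blocking is handled properly in both tests.

Relative abundance is a limitation, since a group can gain share without gaining copies per gram. But you are only nominating candidates, and next year's qPCR will measure absolute abundance, so I would not add work for that.

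The step that worries me is summing by assigned name. Because nrfA has moved between lineages and some genomes carry divergent copies, organism taxonomy tracks its sequence relationships poorly. One named group can contain distant nrfA clades, while near relatives get different names. Soil sequences are also thinly represented in references, so at a cutoff of 80, many OTUs may fall into broad or unclassified bins. Curating references and raising the cutoff cannot fix that mismatch. Summing could cancel opposing responses, and your abundance criterion would favour large mixed bins. You could end up with a significant winner that has no shared, specific primer sites, or an assay that amplifies its unresponsive members.

I would send it with one change: define the groups by nrfA sequence. Put the OTU representatives in a gene tree with your references, draw tight, supported clades before looking at treatment effects, and sum raw counts within those, leaving isolated OTUs on their own. Run the same DESeq2 model and take the three strongest abundant responders whose members share distinguishing primer sites, keeping the taxonomy as labels. I am fairly confident that grouping by name risks wasting an assay, though how badly depends on your soil.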